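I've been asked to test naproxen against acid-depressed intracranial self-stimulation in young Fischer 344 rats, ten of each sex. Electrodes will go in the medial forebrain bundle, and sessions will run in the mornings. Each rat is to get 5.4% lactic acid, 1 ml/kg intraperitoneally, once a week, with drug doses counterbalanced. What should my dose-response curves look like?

I'm applying one challenge to two populations whose sensitivity I haven't measured. What one shrugs off may overwhelm the other, and resting performance won't warn me. Here the females may be overwhelmed, leaving me a flat curve that I'd misread as naproxen failing in them.

The direction is an observation, with no known cause. Fischer females can lose as much maximal response rate at 1.8% as males do at 5.4%. On thin evidence, a single 5.4% injection can nearly stop them responding, without full recovery two weeks later.

Labs disagree, so I need to check ours. I'll pilot ascending concentrations in a few rats per sex, keeping 5.4% away from females, and choose strengths giving similar, partial drops in maximal rate. Before each retest, I'll confirm that the rat has regained its original baseline.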